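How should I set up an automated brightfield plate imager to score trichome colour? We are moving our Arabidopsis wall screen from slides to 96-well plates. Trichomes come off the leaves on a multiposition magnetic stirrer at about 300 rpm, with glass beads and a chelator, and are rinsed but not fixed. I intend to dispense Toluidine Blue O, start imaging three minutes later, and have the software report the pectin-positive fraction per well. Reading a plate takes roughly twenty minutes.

The most important change is to wait about an hour before imaging. Stirred trichomes mostly remain transparent or faint during the first few minutes, whereas vortexed ones are largely pink-purple by five. Vortexing probably injures cells and lets dye in, though the mechanism is unproven. Your schedule would miss many positive cells, and later wells could look richer in pectin just because they had stained longer.

1. Use the same stirring speed and duration for every sample.
2. Mix 20 µL of rinsed suspension with 20 µL of 0.02% (w/v) aqueous dye, giving 0.01%. Use closed tubes or tightly sealed wells.
3. Incubate for 60 minutes at room temperature in the dark. Stagger dye addition to match the reading order.
4. Before screening, image your reference and a few contrasting genotypes at 5, 30, 60 and 120 minutes. Choose a single time at which the stained fraction has levelled off in all of them. The evidence for an hour is qualitative, so this check matters.
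5. Include vortexed trichomes as a positive control for the dye, but do not use them to set the waiting time.
6. Image in aqueous liquid. Have the software find whole trichomes by outline, since detection by colour would lose the clear ones. Check some wells by eye.
7. Classify cells as pink-purple, blue-green, mixed or faint/unstained, and divide each count by all trichomes detected. Even or speckled pink-purple indicates acidic pectin. Mask adhering clumps, which are probably leaf debris.
8. If many cells remain pale, stain longer before calling a hit or suspecting that the chelator extracted pectin. Confirm hits with Ruthenium Red, which is not visibly affected by the release method.

Do not compensate by analysing only coloured cells or broken ends, because that may select for damage. Sucrose gradient purification will reduce debris, but it will not speed up staining.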